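Glance at a protocol for digesting early rhesus placenta and you might take the late enzyme rounds for dregs. Yet they can hold the most plentiful and purest trophoblasts, the placenta's epithelial cells, possibly because mild trypsin clears the surface first. Stop early for cleanliness and you throw those cells away.

Now think of a retina being flattened onto a slide. Dissection removes some of its thinly populated edge, so the density of what remains reads high. Two retinas trimmed differently can't be fairly compared until you restrict both to the same region.

In each case, deciding how much to keep also decides what kind of thing you keep.

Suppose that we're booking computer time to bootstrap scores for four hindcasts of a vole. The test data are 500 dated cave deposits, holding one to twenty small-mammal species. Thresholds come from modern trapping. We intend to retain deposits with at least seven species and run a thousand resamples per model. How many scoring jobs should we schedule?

Before counting jobs, notice that every resample would come from the same selected subset, and repetition cannot restore what selection took out. The seven-species rule is our early stop, made for purity, and the poor deposits may be our retinal edge, concentrated in predicted-unsuitable terrain. If so, we'd put tidy intervals around scores that mostly describe favourable habitat.

When rich sites, absences included, cluster that way, filtering can pull down specificity, the true skill statistic and AUC while pushing up sensitivity and precision. That pattern rests on one antelope, so for voles we only suspect it. Check by comparing how often poor and rich deposits are predicted suitable, for presences and absences separately.

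Unlike the anatomist, we can put our trimmings back. Schedule minimums of one through seven for all four models, making twenty-eight jobs, and stop short if either class dwindles. Report counts and prevalence, compare models only at a shared cutoff, and ask whether their order survives the series.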